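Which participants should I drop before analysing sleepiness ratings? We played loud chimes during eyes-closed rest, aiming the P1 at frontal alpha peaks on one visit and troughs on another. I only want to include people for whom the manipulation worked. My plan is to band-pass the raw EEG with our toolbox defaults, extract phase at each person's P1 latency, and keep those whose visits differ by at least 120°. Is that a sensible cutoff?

That rule could discard people whose stimulation worked perfectly. Most toolboxes default to zero-phase filters, which use future samples. Visits that are opposite at chime onset can then appear only a few tens of degrees apart at P1, probably because the later evoked response spreads backward. You would tend to lose people with large responses relative to their alpha.

Base inclusion on onset accuracy, measured causally. Take the FFT of an unfiltered segment that stops at onset. Remove the negative frequencies, double the positive ones, and multiply by the complex response of a causal filter passing 0.75 to 1.25 times that person's alpha frequency. After the inverse FFT, the final sample's angle is your phase.

Average exp(i × (measured − target)) over trials, using radians. A bias near 10° and a vector length near 0.9 are attainable, though reusing your trigger algorithm makes accuracy look better than it is. Fix your cutoffs before viewing the ratings.

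Repeat with segments stopping at P1, and expect roughly opposite means. These mainly show the earlier rhythm's course, so they don't rule out real resetting.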